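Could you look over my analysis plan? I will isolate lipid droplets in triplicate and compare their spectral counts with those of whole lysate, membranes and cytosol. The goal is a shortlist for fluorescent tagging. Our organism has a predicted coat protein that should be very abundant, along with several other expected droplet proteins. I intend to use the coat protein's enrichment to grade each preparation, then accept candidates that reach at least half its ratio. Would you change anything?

A hasty analysis could reject a good preparation and set a meaningless threshold. The major droplet protein of Lobosphaera incisa is abundant yet essentially unenriched, even though its fusion localizes to droplets in tobacco pollen tubes. Your coat protein could behave similarly.

Judge the isolation by whether the other expected droplet proteins rise over the controls while markers of other compartments fall. Repeat it if nothing separates. If only the coat protein stays flat, keep the material and derive no cutoff from its ratio. Whether that flatness reflects something in the fractionation or perhaps a pool living off the droplets, the other markers tell you that the isolation worked.

Next, take proteins with at least two peptides that appear in all three droplet samples. Alongside the enriched ones, admit the top 10% by counts divided by length, whatever their ratios. I would start mainly with abundant proteins that are enriched or coat-like, and verify each fusion against a neutral lipid stain.

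Drop the half-ratio rule, and put the abundant coat candidate in your first tagging round.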